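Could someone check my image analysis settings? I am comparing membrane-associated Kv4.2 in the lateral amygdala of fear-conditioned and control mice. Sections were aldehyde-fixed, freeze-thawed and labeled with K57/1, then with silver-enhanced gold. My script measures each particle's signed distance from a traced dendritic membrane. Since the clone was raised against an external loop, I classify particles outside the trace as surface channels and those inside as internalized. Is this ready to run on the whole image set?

Your script would report much of the plasma membrane labeling as internalized channel in both groups. In fixed rodent amygdala, K57/1 particles line the inner side of the membrane, regardless of what the immunogen suggests. Its labeling of the protoplasmic face in replicas points the same way, so this cannot be dismissed as grain displacement.

Start by plotting signed distances from membranes cut squarely across, keeping both sides. Expect a peak just inside the trace. Repeat with an antibody to the channel's intracellular C-terminus and with identically treated knockout sections, ideally identifying the relevant cells with an independent marker. If both antibodies give that peak and the knockout lacks it, define your membrane-associated band to include it. Score deeper particles separately, and use the same band for both groups.

These checks matter because the reversal rests on limited, qualitative evidence and has no demonstrated explanation. A peroxidase run or a look at both replica faces adds independent confirmation. Recheck the side whenever you change antibody or fixation, and avoid inferring where the loop sits in a living neuron.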